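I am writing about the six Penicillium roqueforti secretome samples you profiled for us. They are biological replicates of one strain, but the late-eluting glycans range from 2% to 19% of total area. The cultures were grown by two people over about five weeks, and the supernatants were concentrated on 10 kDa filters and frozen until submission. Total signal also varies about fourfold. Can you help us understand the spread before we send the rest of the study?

My best bet is real variation between cultures, although the fourfold signal range means we should check the measurement too. Harvest age, pH and aeration can all change which proteins are secreted, and older cultures accumulate glycosidases that trim larger glycans.

Could you send each sample's grower, dates, medium recipe and batch, final pH, biomass, protein concentration and time before freezing? Plotting the late fraction against these and total signal is the quickest check, though six samples can only suggest a cause.

If it follows grower or harvest conditions, standardise the spore inoculum, flask fill and growth stage. If the media differed, compare them directly, since medium can affect whether larger N-glycans are made in Aspergillus fumigatus, though that may not hold for Penicillium. If the late fraction follows signal, small peaks may be falling below the integration threshold, and we should repeat the two extremes in duplicate from equal protein. Those repeats should include controls without release enzyme, because 10 kDa filters also retain polysaccharides that can contribute late peaks. Protein precipitation with TCA would reduce those. If slowly processed samples are lowest, suspect trimming after harvest, and concentrate cold and freeze promptly.

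Please hold the remaining samples until we have those repeats. If the extremes converge, we can fix this in preparation. If they persist, grow three cultures side by side to see how much replication you need. For the main study, use one lot of medium, spread each group across growers and dates, and set aside a pooled sample for every analytical batch.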